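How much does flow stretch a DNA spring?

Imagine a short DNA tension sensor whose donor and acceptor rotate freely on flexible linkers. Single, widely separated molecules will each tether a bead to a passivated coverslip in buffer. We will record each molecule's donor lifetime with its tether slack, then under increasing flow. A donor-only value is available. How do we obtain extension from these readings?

Energy transfer competes with donor emission, so efficiency is E = 1 − τ/τD, where τD is the donor-only lifetime. For freely rotating dyes, E = 1/[1 + (r/R₀)⁶], with R₀ the Förster distance. Hence r = R₀(1/E − 1)^(1/6).

Baseline trouble arises when a separate truncated construct stands in for zero force: two nuclear envelope sensors in mouse embryos read shorter than such controls. Here the reference is the same isolated molecule, slack, with no neighbours and with dye orientation averaged out. Calculate r at each flow rate and subtract its slack value to obtain extension.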